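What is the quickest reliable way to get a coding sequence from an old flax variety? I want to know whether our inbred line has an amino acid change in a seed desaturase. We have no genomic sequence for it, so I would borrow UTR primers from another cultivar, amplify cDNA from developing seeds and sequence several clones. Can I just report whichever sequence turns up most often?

Most people would pick extra colonies, but those inherit any bias in the PCR. At PEP1 in Arabis alpina Dor, which has duplicated first exons, changing the forward primer reverses the majority sequence. That isn't established in flax, but checking is cheap. Run another reaction, changing only the forward primer, and sequence both products directly, backwards through the first codons. If the traces are clean and match, use that sequence provisionally. Otherwise, clone and count each product separately, and trace the forms to the genomic copies before reporting an amino acid change.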